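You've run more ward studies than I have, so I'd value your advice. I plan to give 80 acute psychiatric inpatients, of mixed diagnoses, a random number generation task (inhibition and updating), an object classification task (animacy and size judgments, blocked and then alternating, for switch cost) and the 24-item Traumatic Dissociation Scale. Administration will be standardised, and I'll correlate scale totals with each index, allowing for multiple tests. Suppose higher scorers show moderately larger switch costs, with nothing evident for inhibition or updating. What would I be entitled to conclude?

A moderate correlation in 80 patients is informative but imprecise. A value of 0.35, for example, has a 95% interval of roughly 0.14 to 0.53. The main question is whether something broader than switching could produce it.

General intelligence is one candidate. To explain that correlation entirely, IQ would need to correlate at about 0.6 with both dissociation and switch cost, or even more strongly with one of them. That is unlikely, since switch cost compares each patient with their own baseline and is usually only modestly related to intelligence. A broad ability difference should also tend to appear in updating, which is more closely tied to IQ. Intelligence might contribute a little, but is a poor explanation for the whole pattern.

Sedation and acute illness could slow responses and enlarge a cost measured in absolute time. They would have to track dissociation quite closely to account for the result, although a partial contribution is plausible on a mixed ward. Checking proportional costs and errors, and adjusting for medication and diagnosis, would show how much they matter.

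The null results carry less weight. An observed correlation near zero still has an interval of roughly ±0.22, and random generation indices are imperfect measures. Claiming that switching is more affected requires a direct comparison of the correlations.

The justified conclusion is that, among these acute inpatients, greater self-reported dissociation is moderately associated with greater difficulty alternating between classification rules, with no association detected for the inhibition or updating indices. This supports a link with set shifting, understood here to include keeping two rules active in the alternating block. It suggests selectivity without establishing that the other functions are intact, and it does not show that dissociation causes the difficulty or that the relationship persists after recovery.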